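Can a label be harmless until you change something else? Take a kinase in cilia, the hairlike projections on cells. Fused to green fluorescent protein and overproduced, a weakened mutant can crowd into the tips while the normal enzyme doesn't. Switch to a red tag and the crowding disappears, possibly because the green one clings to itself when concentrated. So the apparent effect of an intervention can depend on the label used to watch it.

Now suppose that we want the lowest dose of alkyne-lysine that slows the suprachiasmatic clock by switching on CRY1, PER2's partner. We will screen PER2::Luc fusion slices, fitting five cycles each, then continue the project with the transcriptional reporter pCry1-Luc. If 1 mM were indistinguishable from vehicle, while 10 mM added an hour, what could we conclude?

Again we would have seen an intervention through just one fusion. For the green tag, read luciferase on PER2; for the mutation, read extra CRY1. I'm not suggesting that luciferase clumps. It may alter PER2–CRY1 binding, but that is untested, and other differences between the mice could contribute. The danger is that we call 1 mM inactive and throw away the dose we wanted.

Our conclusion would hold only for PER2::Luc, which happens to be the less responsive line. In pCry1-Luc slices, with native PER2, expect close to an hour at 1 mM and up to double the lengthening at higher doses. So carry 1 mM forward, and plan for a cautious 0.6-hour effect. With a standard deviation of half an hour, that means about fifteen slices per group.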